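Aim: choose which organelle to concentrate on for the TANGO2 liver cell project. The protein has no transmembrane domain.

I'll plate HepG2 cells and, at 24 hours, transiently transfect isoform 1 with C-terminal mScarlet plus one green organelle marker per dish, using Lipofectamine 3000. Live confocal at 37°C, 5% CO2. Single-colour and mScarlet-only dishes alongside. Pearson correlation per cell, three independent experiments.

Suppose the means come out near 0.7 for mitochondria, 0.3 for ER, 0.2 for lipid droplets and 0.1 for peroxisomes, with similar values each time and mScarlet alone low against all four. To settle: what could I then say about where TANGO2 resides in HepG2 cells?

A mean of 0.7 for mitochondria, reproduced in three experiments, stands well clear of the other markers. The single-colour dishes will check for bleed-through, and the low values for mScarlet alone mean that the pattern comes from TANGO2 and not from the fluorophore.

Transient transfection will give some cells far more protein than normal, so could the mitochondrial signal be an overexpression effect? Excess protein would have to create a new, dominant destination. With no transmembrane domain, TANGO2 is unlikely to back up in the ER as overexpressed membrane proteins can. Surplus soluble protein usually saturates its binding sites and stays in the cytosol, or forms aggregates, and either would tend to lower the correlation with mitochondria. Uneven expression between cells matters little too, because Pearson correlation is calculated within each cell and is largely insensitive to overall brightness. Expression level is therefore a poor explanation for a selective gap of 0.7 against 0.3.

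The ER value could easily arise because ER runs alongside mitochondria at distances the confocal cannot resolve. The droplet and peroxisome values show little enrichment, although they leave room for minor pools. The coefficients describe how well patterns match, so 0.7 does not mean 70% of the protein.

I could say that tagged TANGO2 isoform 1 localises predominantly to mitochondria, among the four organelles tested, in live HepG2 cells. The project should concentrate on mitochondria.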